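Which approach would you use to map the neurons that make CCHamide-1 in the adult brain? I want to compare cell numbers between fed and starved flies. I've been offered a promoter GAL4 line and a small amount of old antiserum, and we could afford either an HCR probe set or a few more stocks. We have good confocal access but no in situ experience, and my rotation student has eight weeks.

I'd buy the HCR probes and use the GAL4 line as a cross-check. HCR reports the endogenous transcript and is manageable for a beginner who can dissect brains. A promoter GAL4 can miss cells or add false ones, and GFP persists long enough to hide changes during starvation. Make sure the budget also covers hairpins and buffers.

Order immediately, asking for about 20 probe pairs, or as many as the transcript allows, with a 647 amplifier to avoid autofluorescence. Set up the GAL4 cross to nuclear GFP while the student practices dissecting. Follow a published whole-mount fly brain protocol, typically 20 to 30 minutes in 4% paraformaldehyde, overnight hybridization at 37°C and overnight amplification at room temperature. Keep reagents RNase-free, and include a no-probe control and some midguts, whose endocrine cells provide a positive control.

Aim to have staining working by week four, leaving three weeks for the comparison and one for analysis. I'd compare fed flies with flies kept for 24 hours on 1% agar, using 10 to 12 brains per condition across three independent batches. Match sex, age and time of day, particularly because some clock neurons make CCHamide-1. Process the groups together, image with identical settings at about 1 µm steps, and count blind by cluster, using DAPI to separate neighbors.

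Measure intensity per cell too. Starvation is much more likely to alter expression than the number of neurons, so a changed count probably means that cells have crossed your detection threshold.

Try the antiserum on a few brains early, at around 1:500 and 1:2,000. If it labels the same cells as HCR, it adds projections and peptide content, although stronger staining can mean either more synthesis or less release. It is also your fallback if HCR stalls, ideally validated against a null mutant. A CCHa1 T2A-GAL4 knock-in would be the better purchase only if anatomy became more important than the feeding comparison.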